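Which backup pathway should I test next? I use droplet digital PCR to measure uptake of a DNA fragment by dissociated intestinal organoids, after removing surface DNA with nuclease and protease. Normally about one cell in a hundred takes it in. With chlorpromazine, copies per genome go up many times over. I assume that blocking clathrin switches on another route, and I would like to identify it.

Rule out membrane damage before looking for another route. Digital PCR counts molecules accurately, but it cannot tell which cells held them. Your baseline comes from 1% of the population. If the drug lets a similar amount into 15% of cells, expect roughly fifteen times the signal even with endocytosis fully blocked. Surface enzymes will not reliably clear that DNA.

Run a dose series with fluorescent fragment and an impermeant dye present together. A growing share of DNA-positive cells, or fluorescence in unrelated channels, points to damage. Multiply the newly dye-positive fraction by those cells' probe brightness relative to normal uptake cells, then divide by 0.01. That approximates what leakage adds to your treated/control ratio, and it must be much smaller than the decline you want to see. This check rests on reasoning rather than validation, so confirm by confocal microscopy.

If no dose passes, sort intact cells or substitute another drug, titrating it in your organoids because tolerance varies by cell type. For now, clathrin remains untested. Implicating it requires reproducible decreases with independent inhibitors.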